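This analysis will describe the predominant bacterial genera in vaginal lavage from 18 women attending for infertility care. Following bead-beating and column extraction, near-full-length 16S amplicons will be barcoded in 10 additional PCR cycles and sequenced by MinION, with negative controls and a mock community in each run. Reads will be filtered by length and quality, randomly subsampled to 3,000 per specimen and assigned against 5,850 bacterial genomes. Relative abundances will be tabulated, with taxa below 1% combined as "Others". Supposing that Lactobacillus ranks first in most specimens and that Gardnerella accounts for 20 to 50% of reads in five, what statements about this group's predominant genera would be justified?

A depth of 3,000 reads could in principle miss taxa or blur their proportions, but the sampling error is small for this purpose. A genus at 20% has a standard error of about 0.7 percentage points, and one at 50% about 0.9. Even a genus at 1% should contribute around 30 reads and will almost never be missed, although it may fall on either side of the "Others" cutoff. Only rare members and near ties are affected.

Unequal recovery matters somewhat more. Common versions of the 27F primer match Gardnerella poorly, and genera differ in lysis and 16S copy number. Gardnerella at 20 to 50% of reads shows that it is being amplified, and primer mismatch would tend to understate it. Such bias could reorder the two genera in mixed specimens, but is unlikely to manufacture widespread Lactobacillus dominance after bead-beating. The mock community will indicate the bias for the organisms it contains.

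Provided the controls behave, it is justified to state that Lactobacillus was the predominant genus by read abundance in most of these 18 women, and that Gardnerella was a major component in five (28%), at 20 to 50% of reads. Gardnerella should be called the leading genus only where it actually ranks first. This is a sound, biologically ordinary description of the group. It does not establish absolute bacterial loads, the absence of minor genera, a diagnosis of bacterial vaginosis or an association with infertility.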